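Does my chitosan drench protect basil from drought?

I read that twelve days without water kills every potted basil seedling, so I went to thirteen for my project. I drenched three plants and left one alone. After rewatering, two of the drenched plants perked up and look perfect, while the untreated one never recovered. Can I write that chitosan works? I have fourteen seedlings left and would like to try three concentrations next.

Not yet. Two of your four plants died, so if chitosan did nothing, the control had an even chance of being one of them. Your one-sided Fisher's exact p-value is 0.5. Give the counts and say that they cannot show whether the drench helps.

The result feels convincing because you expect every untreated plant to die. But a claim like that can trace back to one plant, and you could add a day and still see half recover unaided. There is little evidence on how common such failures are, so you need to find out what happens in your own pots.

1. Look up how many untreated plants your source dried under similar conditions. If all n died, survival could still be as high as 1 − 0.05^(1/n), at one-sided 95% confidence. That comes to 95% for one plant, 39% for six and 10% for thirty. Different pots and humidity add uncertainty. If no number is given, regard the claim as unverified.

2. Budget for controls that live. You need roughly 16p(1 − p)/d² + 2/d plants per group for 80% power at two-sided 5% significance, with p the mean of the two survival rates and d the gap between them. Telling 90% from 50% takes about 26 in each.

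3. Drop the concentration series. With fourteen plants, draw lots to put seven on one concentration and seven on plain water, and dry them together. That is barely above the floor of six, so only a huge benefit will show.

4. Judge the drench against those seven controls using Fisher's exact test. Lean on the published baseline only if your conclusion holds at its upper limit.

5. Pick an injury measure now, such as the fraction of dead roots, and apply it to both groups. Plants that look perfect may still be damaged.

You can consider fewer controls once many recent ones have consistently died in this same setup.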